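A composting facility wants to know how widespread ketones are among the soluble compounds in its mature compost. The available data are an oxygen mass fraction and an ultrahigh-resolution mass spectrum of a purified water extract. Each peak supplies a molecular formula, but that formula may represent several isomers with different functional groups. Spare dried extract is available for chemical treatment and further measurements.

A formula cannot reveal a ketone, but a selective mass change can. Reductive amination removes one oxygen and adds one nitrogen and three hydrogens, giving a gain of 1.0316 Da, or 2.0287 Da with nitrogen-15.

Product intensity depends roughly on precursor abundance, the fraction bearing ketones, conversion, recovery and ionization efficiency. A weak product therefore need not imply few ketones. Simple kinetics suggests pushing conversion to a plateau with excess reagent, but labeling can instead peak and decline. A fivefold overdose may cost half the nitrogen-containing signal, resembling an underdose. This is unexplained and unverified for compost, so the optimum must be measured.

Since the ketone content is unknown, scale doses to total oxygen, whose millimoles equal sample milligrams times oxygen fraction divided by 16. Prepare 2/0.4, 10/2 and 50/10 equivalents of ammonium acetate/sodium cyanoborohydride, with replicate reagent-free controls. For each, dissolve 2 mg in 1 mL of anhydrous methanol under argon, without molecular sieves. Add acetate, then hydride 30 minutes later, and stir for 48 hours at room temperature. Evaporate, redissolve at pH 2 in a fume hood because hydrogen cyanide can form, perform solid-phase extraction, and record negative-mode spectra.

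Real incorporation should raise both nitrogen-containing intensity and extracted nitrogen, so choose the dose where both peak, checking that new formulas overwhelmingly contain nitrogen. Further conversion comes from time: 168 hours gives more, while sacrificing carbon recovery.

Native compounds may already occupy product masses. For shifts of one to three ketones, therefore, define R as product intensity divided by precursor intensity, and require R(treated) > t × R(control). Comparing controls with each other estimates false detections, so raise t until these fall below 1% of treated-versus-control detections.

Finally, surviving precursors can contain both unreacted ketones and ketone-free isomers. The resulting abundance is thus an approximate lower bound, specific to ketones only where aldehydes are scarce.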